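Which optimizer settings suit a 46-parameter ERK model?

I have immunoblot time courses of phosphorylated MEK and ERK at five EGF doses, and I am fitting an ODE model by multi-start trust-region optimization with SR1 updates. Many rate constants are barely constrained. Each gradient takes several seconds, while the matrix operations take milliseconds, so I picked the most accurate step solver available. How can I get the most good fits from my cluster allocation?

Best answer: Switch to a two-dimensional subspace solver. It minimizes the quadratic model, within the trust radius, over the plane of the gradient and Newton direction. When the Hessian is indefinite, the most negative eigenvalue's eigenvector replaces the Newton direction.

Even with free linear algebra, exact steps usually deliver fewer successes per gradient evaluation, probably because they chase SR1's errors, including unhelpful negative curvature.

Reports vary, so try both from identical starts. Compare how many runs finish within two negative log-likelihood units of the overall best, both outright and per gradient evaluation.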